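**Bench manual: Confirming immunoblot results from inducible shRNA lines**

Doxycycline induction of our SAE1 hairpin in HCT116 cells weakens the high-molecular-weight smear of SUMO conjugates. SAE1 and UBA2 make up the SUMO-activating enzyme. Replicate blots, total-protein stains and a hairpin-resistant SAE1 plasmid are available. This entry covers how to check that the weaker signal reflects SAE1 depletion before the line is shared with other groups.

1. **Transfect resistant SAE1 together with UBA2.** SAE1 works only within the dimer, and cells may have little free UBA2 even though the hairpin spares it. Supplying SAE1 by itself could leave the smear faint and get a sound line rejected.
2. **Load all comparisons on one gel.** Include non-targeting cells and induced cells carrying empty vector, each single subunit and the pair. These lanes distinguish full from partial recovery and show which proteins are required.
3. **Drive both cDNAs from the same promoter type.** Assembly requires simultaneous expression in each cell.
4. **Give uninduced cells UBA2 or the pair.** Extra enzyme might increase conjugation regardless of knockdown.
5. **Vary SAE1 against fixed UBA2.** Use the least that fully restores the signal, to limit unpaired protein.
6. **Judge the hairpin after reading the paired lane.** Recovery there alone supports an on-target effect. The need for co-expression is not established for this line, so check whether SAE1 suffices and whether UBA2 improves its solubility.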